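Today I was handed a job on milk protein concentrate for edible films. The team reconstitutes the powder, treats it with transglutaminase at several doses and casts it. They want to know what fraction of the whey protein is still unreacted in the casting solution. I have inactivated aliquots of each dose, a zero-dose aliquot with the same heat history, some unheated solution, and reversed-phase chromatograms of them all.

My first thought is to divide treated whey area by zero-dose area. But that assumes the peaks still contain only whey monomers, and the enzyme has made new species that may elute at the same times. Nobody here has identified them. They could replace the lost signal or even enlarge it. I will use the ratio only as an alarm: anything above one, beyond replicate scatter, means interference, because the enzyme makes no whey protein. A flat ratio could be two effects cancelling.

What I really need is to see the monomers apart from the polymers. Size exclusion would leave casein monomers overlapping the whey proteins, so I will load every aliquot on non-reducing SDS-PAGE, using a 4–20% gradient and known amounts of milk protein standards. I will look for whey bands weakening as dose rises, then calculate treated over zero-dose monomer by calibrated densitometry. The unheated lane will tell me what heat alone removed.

I will write "no meaningful loss" only if the gel is precise enough to support it, and I will make no claim about folding.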